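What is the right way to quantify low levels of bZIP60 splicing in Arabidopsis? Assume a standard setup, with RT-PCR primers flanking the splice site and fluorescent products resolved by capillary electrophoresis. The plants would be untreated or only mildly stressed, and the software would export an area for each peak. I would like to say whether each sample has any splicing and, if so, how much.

Most people divide the spliced area by the sum of both areas, but at low levels that overstates splicing. A faint peak sits at the spliced position even when nothing has been spliced, and both genomic DNA and IRE1 double mutants give it. It may arise from the splice site's double hairpin during PCR, though the cause is unsettled. The unspliced peak also tends to saturate, which distorts the denominator.

To decide whether there is any splicing, run fresh genomic DNA in replicate, at the same unspliced template input as your samples. Include a no-template reaction, a DTT or tunicamycin positive control and, if you can get it, double mutant cDNA. Keep the cycling conditions and capillary run common to all of them.

Should the no-template reaction show the peak, clean up and repeat. Once it is clean, calculate a threshold from the genomic DNA, for instance the mean plus three standard deviations. Only samples whose uncorrected signal passes it count as spliced. Samples with no peak at all need no correction as long as the positive control worked.

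To decide how much, subtract the genomic DNA signal, provided it is stable. You are assuming that cDNA carries the same background, so look for the mutant to fall to about zero. A percentage is acceptable if template dilutions show that both peaks respond linearly.

Failing that, you could take 1 to 1,000 copies of in vitro transcribed spliced RNA through the same reverse transcription and PCR, and interpolate within the linear range. Then spliced copies per microgram are N × D / m − B, where N is interpolated copies, D is the cDNA dilution factor, m is input RNA in micrograms, and B is the genomic DNA background on that scale. Whether abundant unspliced template skews this count remains open, and you can check by spiking it into a standard.

In your results table, give corrected values for samples that pass the threshold and enter "not detected above background" for the rest.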